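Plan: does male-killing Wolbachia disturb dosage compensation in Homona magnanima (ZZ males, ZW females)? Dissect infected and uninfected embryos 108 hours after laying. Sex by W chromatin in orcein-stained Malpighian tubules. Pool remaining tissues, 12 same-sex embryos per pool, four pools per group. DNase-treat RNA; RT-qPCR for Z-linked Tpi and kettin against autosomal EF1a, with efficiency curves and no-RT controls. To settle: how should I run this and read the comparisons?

The first place to lose the signal is sexing, because males are scored by an absence and a poorly stained female could enter a male pool. However, disturbing sex determination should not remove a W chromosome, and tubule nuclei are good material for seeing its chromatin. Errors would also need to be common: if infected males had twice the female expression, one female among twelve would lower the ratio only to about 1.9. That dilutes an effect without creating one. Score several clear nuclei per embryo and discard ambiguous preparations.

Next, the remaining tissue becomes RNA. Dying or delayed males could yield degraded RNA or have less muscle, which particularly affects kettin. Take living embryos at the same morphological stage, remove the same tissue from each, and preserve each remainder immediately while its slide is scored. Check RNA integrity and EF1a Cq at equal input. These effects are unlikely to double two functionally unrelated transcripts together. Genomic DNA could mimic a twofold male excess, but your DNase and no-RT controls cover that.

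Run it as planned, calculate efficiency-corrected expression relative to EF1a, and test the sex-by-infection interaction on log values for each gene, with pools as replicates. The uninfected male-to-female ratio is your baseline, near one if that gene is fully compensated. Failed compensation should raise both genes in infected males, by up to roughly twofold over uninfected males, while females change little. Similar shifts in both sexes suggest a general infection effect, and a change in only one gene suggests gene-specific regulation.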